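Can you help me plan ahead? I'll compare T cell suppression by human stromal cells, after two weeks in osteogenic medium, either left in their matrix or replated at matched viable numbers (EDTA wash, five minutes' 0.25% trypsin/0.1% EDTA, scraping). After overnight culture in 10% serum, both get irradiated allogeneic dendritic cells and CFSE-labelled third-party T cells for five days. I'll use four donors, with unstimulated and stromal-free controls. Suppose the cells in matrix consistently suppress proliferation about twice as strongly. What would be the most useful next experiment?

If this comparison wrongly credited the matrix, the likeliest unseen step would be the harvest, which only one arm undergoes and which neither control examines. Trypsin clips surface proteins and scraping ruptures some cells. To explain a twofold difference, however, the injury would have to persist in the survivors through much of the assay. Five minutes of trypsin is routine handling, viable numbers are matched, and overnight culture in serum allows substantial replacement of surface proteins. Suppression also depends largely on mediators such as IDO and prostaglandin E2, induced during the five-day coculture, and freshly passaged stromal cells ordinarily suppress well. Lasting damage is therefore an unlikely explanation.

Another possibility is that the matrix acts on the immune cells itself, for example by retaining TGF-beta or altering dendritic cell behaviour. Stromal-free wells contain no matrix and would miss this. It would still be a matrix effect, so it refines the interpretation without overturning the comparison, and it is easily tested in the follow-up.

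The result would reasonably indicate that remaining in the matrix supports suppression, and the most useful next experiment is a matrix add-back. Harvest the differentiated cells as planned and divide one suspension between plastic and decellularised, thoroughly washed matrix from parallel cultures of the same donor, at equal viable numbers. Include undisturbed cultures as the benchmark and matrix without stromal cells, keeping the recovery time and immune cell inputs unchanged. Restored suppression on matrix, with little effect from matrix alone, would show that it supports the cells' suppressive activity. Suppression by matrix alone would indicate a direct contribution. Failure to rescue would point towards native embedding, established cell contacts or factors lost during decellularisation.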